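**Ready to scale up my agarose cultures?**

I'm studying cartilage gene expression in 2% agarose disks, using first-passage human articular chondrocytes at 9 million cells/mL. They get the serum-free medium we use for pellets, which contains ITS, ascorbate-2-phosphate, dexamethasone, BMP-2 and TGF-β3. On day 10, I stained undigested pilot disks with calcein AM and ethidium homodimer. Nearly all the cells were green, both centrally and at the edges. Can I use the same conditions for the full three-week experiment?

**Best answer**

Images like yours arise because living cells convert calcein AM to a green product and retain it, while ethidium homodimer enters damaged cells and turns their nuclei red. Green cells throughout an undigested disk therefore indicate good survival. Yes, go ahead with your current medium.

Carrying a pellet recipe into agarose can cause trouble when the cells are human marrow MSCs isolated and expanded without serum. Those can die by around day 10, and including 5% of their defined expansion medium, SPE-IV, throughout induction helps keep them alive. You are embedding articular chondrocytes, which survive in agarose in serum-free ITS medium without that addition. You have no reason to supplement, and you can take your staining at face value.

Keep the same gel concentration, cell density and feeding schedule as in the pilot. Cast enough disks for each expression time point, plus spares for a routine viability stain at harvest. Then collect your RNA over the three weeks as planned.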